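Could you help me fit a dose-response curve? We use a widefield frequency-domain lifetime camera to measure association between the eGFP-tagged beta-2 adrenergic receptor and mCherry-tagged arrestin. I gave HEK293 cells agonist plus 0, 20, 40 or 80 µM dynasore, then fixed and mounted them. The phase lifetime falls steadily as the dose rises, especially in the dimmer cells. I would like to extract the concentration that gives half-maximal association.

The larger drop in dim cells is the telling detail, because added background light affects them most. Dynasore is a likely source. It fluoresces broadly, can withstand fixation, detergent, borohydride and washes, and seeps through mounting medium. Your camera combines that emission with eGFP's, so 2 ns can read as well under 1 ns without any binding.

Hold off on the curve. At every dose, including zero, mount a bare coverslip, untransfected cells and receptor-eGFP cells lacking acceptor. View the unsubtracted green and red images at your usual settings. Divide the drug-dependent signal in untransfected cells by the total in expressing cells. Even a share of a tenth could rival a real interaction. Dose-matched donor references cannot cancel this, since the share shifts with expression and quenching.

If you have polarisers, measure mCherry anisotropy under donor excitation. Association should lower it, so a rise as lifetime falls points to dye.

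Little is established about which doses interfere. If yours do, repeat with dynamin knockdown or an inhibitor that passes these blanks, and verify that receptor uptake stops.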